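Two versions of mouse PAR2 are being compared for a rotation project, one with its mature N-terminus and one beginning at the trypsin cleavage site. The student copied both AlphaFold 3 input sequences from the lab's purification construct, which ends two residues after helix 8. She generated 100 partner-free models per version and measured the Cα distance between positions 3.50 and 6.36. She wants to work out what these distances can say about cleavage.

Each distance comes from a structure predicted jointly from all input residues. It follows that a disordered C-terminal tail, when included, can enter the effector cavity and bias the helices, requiring a new prediction without it. These inputs stop two residues past helix 8, so no such tail exists.

She can therefore analyze her models as they stand. She should plot both distributions and calculate the shift as median cleaved distance minus median uncleaved distance. A clearly positive shift suggests that cleavage favors opening, which she can then test experimentally.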